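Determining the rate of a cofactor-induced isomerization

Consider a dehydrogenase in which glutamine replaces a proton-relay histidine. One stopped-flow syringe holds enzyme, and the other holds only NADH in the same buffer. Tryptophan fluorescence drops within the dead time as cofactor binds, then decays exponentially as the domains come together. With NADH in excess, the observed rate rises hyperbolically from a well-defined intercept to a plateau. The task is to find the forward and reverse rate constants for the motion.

Relay mutations can mislead when closure is driven by a trapping ligand, because slow first-order deprotonation after that ligand binds persists even at saturation. Such assays call for comparing chemically different traps. Here the syringes contain only enzyme and cofactor, so there is no trap chemistry to mistake for closure, and the standard treatment applies. For rapid binding followed by isomerization, fit

k_obs = k_open + k_close[NADH]/(K_d + [NADH]),

where K_d describes the initial complex. The intercept gives the reopening constant, and subtracting it from the plateau gives the closing constant.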